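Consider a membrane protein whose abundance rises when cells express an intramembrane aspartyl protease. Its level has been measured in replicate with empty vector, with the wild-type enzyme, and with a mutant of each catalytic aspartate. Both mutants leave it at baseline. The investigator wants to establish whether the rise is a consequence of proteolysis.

Start with a simple accounting. Let V be the baseline level, C the gain from cleavage, and B the gain from protective binding. Wild type gives V + C + B.

The usual reading assumes that an aspartate mutant gives V + B, so that its shortfall equals C. But the aspartates can also help hold an uncleaved partner. The mutant then gives V, and the shortfall equals C + B, even when C is zero. The second aspartate supplies the same equation, however well expression and localization match.

Solving for B requires stopping cleavage while keeping binding. The procedure follows from this.

1. Leave both aspartates intact and mutate the conserved PAL motif. Select a substitution that is normally expressed and localized but inactive.
2. Run it beside the original constructs and a cleavage-competent mutant altered near an aspartate, which controls for local disruption. Assay all of them on a known substrate.
3. Compute R = (mutant − vector)/(wild type − vector) from normalized abundance. With binding preserved, R estimates B/(C + B) in this simplified model. Report its uncertainty, since nonsignificance does not demonstrate equality.
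4. Test the binding assumption by co-immunoprecipitation, adjusted for recovered target. Include a relative from the same compartment for specificity.
5. Read the inactive mutants jointly. Any R near one means that cleavage is not required. Retention by the PAL mutant, with effect and binding lost in the aspartate mutants, favors active-site protection. Loss of effect in all, with binding intact, favors proteolysis. Loss of both in all leaves B and C unresolved.
6. Test occupancy by asking whether the target inhibits this protease but not its relative.
7. Measure mRNA and ideally turnover before claiming stabilization, then examine endogenous proteins, since overexpression effects may not be physiological.

Support comes from a single pair, with no structure. PAL substitutions may disrupt binding elsewhere, which makes step 4 essential.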